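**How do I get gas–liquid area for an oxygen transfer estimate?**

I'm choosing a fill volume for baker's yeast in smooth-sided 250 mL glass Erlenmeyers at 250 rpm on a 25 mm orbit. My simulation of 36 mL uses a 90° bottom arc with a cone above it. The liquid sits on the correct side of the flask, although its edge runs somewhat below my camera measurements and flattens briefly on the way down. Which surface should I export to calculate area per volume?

The natural first move is to export the surface at liquid fraction 0.5 and divide its area by the fill volume. Hold off, because your liquid probably has the wrong shape, and your oxygen estimate would inherit that.

Is the flat stretch level with the top of your arc? A 90° arc meets a cone at a slight corner, which can create just that shoulder and pull the crest and tail down by upwards of a centimetre. A paraboloid calculation won't warn you, since it sees only a tiny wall displacement and ignores flow across the corner. Tuning wetting properties is unlikely to help.

Redraw the arc with a sweep of 90° + α, where α is the cone's tilt from vertical. For corner radius r and greatest inner radius R, it should end at height r(1 + sin α) and radius R − r(1 − cos α). Continue the cone from there.

Rerun, and look for a vanished shoulder and a crest no more than about 3 mm low. Then export the bulk surface, treating wall film separately. I can't say how much your area will change, and matching heights alone doesn't validate oxygen transfer.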